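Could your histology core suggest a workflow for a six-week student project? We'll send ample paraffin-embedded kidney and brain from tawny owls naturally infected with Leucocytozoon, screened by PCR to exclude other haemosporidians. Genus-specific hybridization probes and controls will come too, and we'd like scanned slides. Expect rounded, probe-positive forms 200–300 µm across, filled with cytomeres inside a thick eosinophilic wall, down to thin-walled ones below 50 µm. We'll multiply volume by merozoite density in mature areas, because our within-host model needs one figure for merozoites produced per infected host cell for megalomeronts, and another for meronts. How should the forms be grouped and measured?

A merozoite enters a host cell, the parasite grows and divides, and eventually a knife takes a few micrometres from the result. The model needs the whole output of that cell, so I have to know what each profile was cut from. PCR and the probes reasonably settle the genus, but neither identifies the stage or says how many host cells a structure occupies.

Sorting into large, thick-walled megalomeronts and small, thin-walled meronts is tempting. Yet a 40 µm profile could be a meront, a young megalomeront or the edge of something much larger. Nor do size, wall and cytomeres securely identify the large forms. The characteristic feature of a Leucocytozoon megalomeront is its greatly enlarged host nucleus, the central body, and the description doesn't mention one. It could simply lie outside the section. Alternatively, the large form could be an oversized meront or an enclosed cluster of separately infected cells, with compartments resembling cytomeres. Multiplying a cluster's volume by density would credit one cell with the output of many, and measuring more examples would not correct that.

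I therefore need to see entire structures. With six weeks, I would choose a modest number across the size range in both organs and cut serial ribbons deep enough to span them, scanning H&E sections and using occasional intervening ones for hybridization. Summing section areas multiplied by spacing gives volume without assuming a sphere. Merozoites should be counted at high magnification with paired sections or focal planes, and that density applied only to merozoite-bearing volume, excluding wall, host nucleus and spaces. Immature or ruptured forms cannot supply a final yield.

I would group by host nuclei and cell boundaries in those series, recording diameter and wall thickness as descriptors. A single cell with a central body counts as a megalomeront, and one without that enlargement as a meront. Clusters get measured cell by cell, or left unassigned if boundaries are unclear. If no central bodies appear, report meront yields and leave the megalomeront parameter unestimated from this material.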